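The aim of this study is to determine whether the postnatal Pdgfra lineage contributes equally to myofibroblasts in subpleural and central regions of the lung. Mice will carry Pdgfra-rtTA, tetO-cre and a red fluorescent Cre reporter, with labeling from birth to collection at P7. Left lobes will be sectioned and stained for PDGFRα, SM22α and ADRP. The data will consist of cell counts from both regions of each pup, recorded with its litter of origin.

The primary analysis will include only pups dosed directly. Each will be weighed at P0 and injected once intraperitoneally with doxycycline at 100 mg/kg, with any leakage recorded. Dams will change from ordinary food to 625 mg/kg doxycycline chow that day and remain on it through P7. We will not rely on maternal dosing alone, because transfer in milk is probably inadequate and missed cells would understate the contribution in both regions.

As the benefit of injection is poorly quantified, the first litter will serve as a checkpoint. Efficiency will be calculated as cells positive for both reporter and PDGFRα, divided by all PDGFRα-positive cells. Genotype-matched, undosed controls should contain only rare labeled cells. Low efficiency will prompt a review of injection technique, followed by a pilot of repeated doses.

Contribution will be the labeled fraction of SM22α-positive cells, compared between regions within each pup. Fate will be the fraction of labeled cells bearing each differentiation marker and will not be taken as evidence of efficiency. All conclusions will refer to driver activity throughout the first week.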